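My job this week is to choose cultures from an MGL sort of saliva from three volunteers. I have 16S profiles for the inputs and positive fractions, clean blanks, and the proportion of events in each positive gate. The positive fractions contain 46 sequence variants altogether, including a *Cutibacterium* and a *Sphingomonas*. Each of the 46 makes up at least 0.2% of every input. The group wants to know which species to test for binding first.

I should score all 46 variants and choose cultures from that single ranking. For each volunteer I will calculate f × p / u, where f is the proportion of positive events, p is the variant's share of the positive fraction and u is its share of the input. Then I will average across volunteers and check that the scores do not track input abundance.

Could the usual input filter be hiding anything? It loses binders when a taxon is undetectable before sorting and turns up repeatedly afterwards. Such a taxon cannot be scored and needs its own route to culture. Here, though, everything in the positive fractions was measured at 0.2% or more in every input. The filter removes no candidate, so I have nothing to retrieve. The *Cutibacterium* and *Sphingomonas* have measured denominators and will take whatever ranks they earn.

I will order species matching the leading variants and titrate MGL against them, including the sorting concentration, with unstained and detection-antibody-only controls. Staining must fall with 100 mM GalNAc and, separately, with 10 mM EGTA.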